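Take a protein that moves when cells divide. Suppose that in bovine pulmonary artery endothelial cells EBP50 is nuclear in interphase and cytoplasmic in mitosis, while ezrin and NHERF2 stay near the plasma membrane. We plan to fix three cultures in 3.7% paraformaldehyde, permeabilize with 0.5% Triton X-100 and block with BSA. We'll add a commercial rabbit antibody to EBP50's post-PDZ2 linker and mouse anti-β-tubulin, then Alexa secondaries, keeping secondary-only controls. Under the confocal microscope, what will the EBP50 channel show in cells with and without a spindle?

Your protocol was developed for thin, adherent cultured cells, and it relies on the protein being crosslinked before detergent arrives and on its epitope staying accessible. Endothelial monolayers suit it well. Rounded mitotic cells detach more easily and soluble protein can leak if underfixed, but ordinary fixation and gentle washing should retain plenty of both. Triton at 0.5% also opens the nucleus to antibodies.

The method also relies on specificity, so I considered cross-reaction with NHERF2, which secondary-only controls wouldn't reveal. However, the two proteins are most alike in their PDZ domains, and your antibody targets the much more divergent linker. Cross-reaction would have to rival the real signal to mislead you, and it would show as a membrane rim rather than a nuclear signal. Mitotic phosphorylation in the linker could weaken binding, but it is unlikely to abolish it with an antibody not designed to be phosphorylation-sensitive.

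Expect predominantly nuclear EBP50, perhaps with faint cytoplasmic staining, in interphase cells without a spindle. Cells with a spindle should show diffuse staining through the cytoplasm, with the condensed chromosomes relatively dark. Nuclear signal should return as the daughter nuclei re-form.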